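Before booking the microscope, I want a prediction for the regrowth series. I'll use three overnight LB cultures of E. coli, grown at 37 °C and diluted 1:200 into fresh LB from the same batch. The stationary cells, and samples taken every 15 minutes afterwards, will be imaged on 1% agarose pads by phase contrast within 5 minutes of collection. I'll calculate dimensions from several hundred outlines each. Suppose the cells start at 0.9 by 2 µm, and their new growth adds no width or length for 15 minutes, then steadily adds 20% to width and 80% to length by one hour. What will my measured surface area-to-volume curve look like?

I'll treat each cell as a cylinder with hemispherical caps, with width w and total length L. Its surface area is πwL and its volume is πw²(L − w/3)/4, so the ratio is 4L/[w(L − w/3)]. That gives about 5.2 per µm at 0.9 by 2 µm, and about 4.1 per µm at the final 1.08 by 3.6 µm. Most of the fall comes from widening, because lengthening only reduces the contribution of the caps.

I wonder whether moving from spent to fresh broth could swell or shrink the cells and imitate growth. To rival this signal, it would have to change width by something like 10% or more. But much of LB's osmolality comes from salt, which the cells don't consume, so the difference should be modest. The wall limits swelling, and the cells adjust within minutes. I'd roughly expect a percent or two at most, too little to reshape the curve. Making the pads with a consistent, osmotically similar medium will keep mounting from adding a larger shock.

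I also need to consider that phase-contrast edges are blurred. A consistent width error of roughly 0.05 µm would shift the ratio by about 5%, but it would move every point in the same direction and leave the decline largely intact. Averaging several hundred subpixel outlines should readily resolve a 0.18 µm widening.

So I expect a curve that stays flat at about 5.2 per µm through 15 minutes, then falls to about 4.8 at 30 minutes, 4.4 at 45 minutes and 4.1 at one hour. That is a drop of about 21%, slightly steeper at first, and your imaging plan should show it clearly.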